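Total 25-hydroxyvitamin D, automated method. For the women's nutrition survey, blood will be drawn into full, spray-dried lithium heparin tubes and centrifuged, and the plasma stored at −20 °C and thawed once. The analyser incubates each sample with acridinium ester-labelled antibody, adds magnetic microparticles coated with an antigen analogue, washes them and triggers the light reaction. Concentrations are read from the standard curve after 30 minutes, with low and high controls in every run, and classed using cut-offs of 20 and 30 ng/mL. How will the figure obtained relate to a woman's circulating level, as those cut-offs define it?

A molecule of 25-hydroxyvitamin D enters the tube bound mostly to vitamin D binding protein or albumin. Dry heparin adds no liquid, so its concentration is unchanged. While waiting for centrifugation it remains bound and outside the cells, which do not appreciably consume it. Freezing at −20 °C and one thaw leave this stable metabolite essentially intact.

In the analyser, the routine release reagent frees it from its carrier, and it occupies labelled antibody. Unoccupied antibody binds the analogue particles and survives the wash, so more vitamin means less light, which the curve converts to concentration.

Heparin and fibrinogen accompany the molecule during incubation and could conceivably disturb binding. Shifting a reading by 2 to 3 ng/mL at the cut-offs would take a bias of about 10%. However, a full tube keeps heparin at its intended level, neither substance resembles the antigen, and both are diluted and then washed away before light is measured. Any difference from serum is likely to be a few percent, as a rough estimate.

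The figure should therefore represent the woman's circulating total 25-hydroxyvitamin D at the draw, within ordinary immunoassay error. The 20 and 30 ng/mL cut-offs apply without a plasma correction.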